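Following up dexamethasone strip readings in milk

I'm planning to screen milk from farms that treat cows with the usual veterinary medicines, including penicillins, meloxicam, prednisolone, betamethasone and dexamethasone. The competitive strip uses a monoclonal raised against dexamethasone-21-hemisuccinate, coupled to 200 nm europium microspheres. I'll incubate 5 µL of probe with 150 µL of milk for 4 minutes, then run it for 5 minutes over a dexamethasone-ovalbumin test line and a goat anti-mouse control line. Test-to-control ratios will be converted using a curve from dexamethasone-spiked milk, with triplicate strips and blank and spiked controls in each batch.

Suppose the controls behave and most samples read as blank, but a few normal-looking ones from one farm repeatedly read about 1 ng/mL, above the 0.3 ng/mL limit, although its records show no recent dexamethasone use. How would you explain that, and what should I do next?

Your strip reports anything that reduces probe capture at the test line, so I would start with what else the antibody binds. Coupling through carbon 21 leaves the steroid rings as the main recognition surface. Betamethasone differs from dexamethasone only in the orientation of its 16-methyl group, and prednisolone shares the same framework without that methyl or the 9-fluorine. Both are used on these farms. At an illustrative 10–50% cross-reactivity, 2–10 ng/mL would read as 1 ng/mL, which is plausible shortly after treatment. Dexamethasone-spiked controls and repeat strips cannot reveal this. Penicillins and meloxicam are structurally unrelated, and natural cortisol is a weaker candidate given its different A ring and low levels in milk.

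The milk could also act on the other components. Fat, clots or somatic cells can trap 200 nm particles, and milk antibodies might bind ovalbumin or mouse IgG. However, your samples look normal, the ratio partly corrects for flow, and the europium is sheltered inside the beads from chelators and quenchers. These explanations are less likely, particularly if raw control-line intensities are normal. Steroid loss to fat or plastic should be similar in your standards and would tend to lower readings.

The likeliest explanation is a real residue of another glucocorticoid, most probably betamethasone or prednisolone, although unrecorded dexamethasone remains possible. Report these as presumptive glucocorticoid positives, hold the affected milk, and ask about all steroid treatments, including intramammary combinations and topical products. Send retained samples for LC-MS/MS covering these drugs and triamcinolone, with chromatographic separation of betamethasone from dexamethasone, since they have the same mass and similar fragments. Meanwhile, run each analogue in blank milk to measure its cross-reactivity. Judge whichever compound is confirmed against its own limit, because prednisolone's is considerably higher, and do not record a dexamethasone violation from the strip alone.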